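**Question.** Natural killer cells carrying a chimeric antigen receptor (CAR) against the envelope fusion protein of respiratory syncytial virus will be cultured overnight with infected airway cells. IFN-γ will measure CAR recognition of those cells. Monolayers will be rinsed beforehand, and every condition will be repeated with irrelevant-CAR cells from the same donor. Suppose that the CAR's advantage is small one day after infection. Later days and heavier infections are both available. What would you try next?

**Model answer.** Innate responses to infection are the obvious worry, but the donor-matched irrelevant-CAR cells already account for them.

Less obvious is that a whole signal is being assigned to one of its possible sources. Any other source that is missing from the blank then inflates the estimate. Chemists meet this when they measure polymer on carbon nanotubes by weight lost on heating in oxygen. Polyamine-coated tubes probably burn with their coating, although bare ones survive, so even the blank-corrected loss overstates the polymer.

Here the extra source would be virions, which carry the fusion protein and keep emerging after the rinse. Waiting longer or infecting harder could increase IFN-γ through them, and we would wrongly announce better recognition of cells. The irrelevant CAR would ignore both stimuli. Direct activation by virions is established for a cytomegalovirus CAR in T cells, but remains a suspicion here.

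I would therefore expose both effector populations to graded amounts of purified virions, including none, for 24 hours without airway cells. A response restricted to the specific CAR would confirm the suspicion. I would then pick the coculture day by staining intact targets for surface antigen, and measure CAR-specific lysis on that day. Those readouts could support infected-cell recognition, which rising IFN-γ alone cannot establish.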